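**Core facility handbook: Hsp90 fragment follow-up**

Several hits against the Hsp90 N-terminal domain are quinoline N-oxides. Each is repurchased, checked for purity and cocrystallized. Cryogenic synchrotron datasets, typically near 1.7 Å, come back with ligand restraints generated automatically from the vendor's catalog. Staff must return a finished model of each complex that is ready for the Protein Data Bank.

1. **View difference density before fitting the fragment or pocket waters.** However pure the purchase, its oxygen may have shifted onto carbon, and catalog restraints would disguise that.

2. **Fix the ring's orientation, then find the oxygen.** This is the deciding step. Following N-oxide refinement, negative density there suggests loss unless positive density 1.2–1.4 Å from a neighboring carbon indicates a shift.

3. **Test a suspected shift by refining the 2-quinolone in parallel with its own restraints.** It is the likeliest product. Weigh local residuals, oxygen B-factors and hydrogen bonds, because global statistics miss single atoms.

4. **Split sufficiently complete data into early and late frames.** Beam-driven conversion rests on little evidence. A strengthening peak supports it, but no change settles nothing.

5. **Deposit whichever species the density shows, and report the purchased one too.** The entry describes the crystal. For ambiguous maps, use the N-oxide with a note.

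6. **Warn the project team about any shifted oxygen.** Its contacts do not account for the assayed fragment's activity.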